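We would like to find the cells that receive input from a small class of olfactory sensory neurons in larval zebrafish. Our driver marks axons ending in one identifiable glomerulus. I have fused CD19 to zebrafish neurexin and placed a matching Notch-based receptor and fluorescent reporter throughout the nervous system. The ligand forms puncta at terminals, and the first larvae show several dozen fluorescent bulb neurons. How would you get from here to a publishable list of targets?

First establish whether your ligand leaves unconnected cells dark. In flies, neurexin fusions can label neurons of the wrong glomeruli despite good presynaptic enrichment, probably through residual ligand at nonsynaptic contacts. That evidence covers few circuits, and labs' findings are mixed, so fish need their own test.

1. Build two alternatives. Put the CD19 extracellular domain after the transmembrane segment of synaptobrevin, and separately at the amino terminus of syndecan. Use a tagged receptor with neuroligin's intracellular domain. These designs are starting points borrowed from flies.

2. Make errors visible. Keep your narrow donor driver, but restrict the receptor to mitral cells across many glomeruli so that interneurons do not obscure their dendrites. Use a membrane-bound reporter. Identify cells whose dendrites are confined to another glomerulus, especially those near passing donor axons.

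3. Count labeled cells of that kind for all three ligands and for siblings lacking the ligand driver. Reject any ligand that exceeds this background, however good its staining. Score multiglomerular cells separately, since they may receive real donor input. This step matters most, because a failing ligand puts the whole list in doubt.

4. Compare labeling in the donor glomerulus with an independent count of its mitral cells. A ligand that labels nothing also makes no errors. Stain for the receptor tag before interpreting missing cells, because low expression may hide partners.

5. Vary the ligand dose, for example with one and two transgene copies. More ligand can reveal additional partners, but repeat the non-partner count at each dose.

6. If both alternatives pass, map with both and report the fraction of bulbs showing each target. Check syndecan for accumulation in cell bodies and for labeling of the donors themselves.

Publish new targets as candidates unless you have confirmed them by electron microscopy or paired recordings.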